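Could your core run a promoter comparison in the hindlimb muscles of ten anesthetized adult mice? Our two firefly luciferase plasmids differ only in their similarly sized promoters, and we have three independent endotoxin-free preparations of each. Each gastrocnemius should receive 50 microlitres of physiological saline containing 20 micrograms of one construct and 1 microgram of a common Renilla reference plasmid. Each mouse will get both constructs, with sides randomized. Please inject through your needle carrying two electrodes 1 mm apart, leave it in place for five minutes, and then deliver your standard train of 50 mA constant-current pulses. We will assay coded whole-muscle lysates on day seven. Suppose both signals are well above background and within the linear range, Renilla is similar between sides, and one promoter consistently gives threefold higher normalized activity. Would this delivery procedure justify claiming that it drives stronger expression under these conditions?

Electrodes only 1 mm apart concentrate the field near the needle, so the pulses will probably transfect much less tissue than 50 microlitres of solution reaches. Saline is also conductive, and at a fixed current higher conductivity means a weaker field. Both features could limit expression. Yet the supposed signals are well above background and within the linear range, so enough DNA was delivered to measure. Untransfected tissue in a whole-muscle lysate dilutes both reporters together and leaves their ratio intact.

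Unequal delivery would matter more than inefficient delivery. Needle placement and dispersal during the five-minute wait will vary between legs, but Renilla travels in the same solution and experiences the same pulses. The test plasmids are nearly the same size, sides are randomized, and each mouse provides its own comparison. A consistent result across three endotoxin-free preparations of each construct also makes one poor batch an implausible explanation.

Normalization can itself mislead if a strong promoter suppresses the reference plasmid, inflating the ratio by shrinking its denominator. Similar Renilla readings on the two sides show that the threefold difference lies in the firefly signal. They also argue against one construct being associated with substantially greater tissue loss.

The current may injure fibres close to the electrodes, and promoters can respond differently to inflammation and regeneration, which may still be under way on day seven. The ranking could therefore differ in undisturbed muscle or months later. Both constructs face the same procedure, however, and the proposed claim is explicitly limited to these conditions. Any such response is part of how the promoters perform in electroporated muscle at that time.

Changing the carrier or electrodes might raise the yield, but it would require fresh optimization without removing any evident bias. With a consistent threefold difference across ten paired animals, the procedure justifies the claim with high confidence, and the comparison can go ahead unchanged.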